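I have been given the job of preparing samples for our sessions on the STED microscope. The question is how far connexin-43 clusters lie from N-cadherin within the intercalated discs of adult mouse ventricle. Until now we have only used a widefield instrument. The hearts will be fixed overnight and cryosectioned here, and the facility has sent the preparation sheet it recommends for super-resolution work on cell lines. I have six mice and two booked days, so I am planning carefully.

If I rushed ahead, I could report sparse clusters and inflated neighbor distances that really reflect missing label. The facility's sheet uses glyoxal with 0.8% acetic acid and 20% ethanol. That suits cell lines, but in heart the acid can leave N-cadherin with only about a sixth of its contrast. Better optics cannot locate protein that the antibody never bound.

So my fixative will be just 6 mL of 40% glyoxal in 74 mL PBS, giving 3%, with the pH logged. After perfusing PBS and fixative through the left ventricle, I'll leave the hearts in it overnight at 4°C. Washing, successive nights in 15% and 30% sucrose, and sectioning follow. I'll permeabilize for an hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS, then block and stain.

The connexin-43 evidence is shaky, so before our booking I'll compare peak-to-valley ratios with tissue given short and overnight paraformaldehyde. I expect the two labels to sit side by side. Any acid or ethanol would first have to prove useful in its own test.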